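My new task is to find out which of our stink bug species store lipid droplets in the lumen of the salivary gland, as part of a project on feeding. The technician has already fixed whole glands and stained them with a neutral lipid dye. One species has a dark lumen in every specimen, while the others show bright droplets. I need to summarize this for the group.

I will list that species as unknown, because its gland wall might exclude dye in every specimen, however well the others stain. I do not know whether salivary glands do this, so I will puncture some and restain, alongside a punctured positive species. After confirming that secretion remains, I will image near the hole. Stained droplets there mean present. I will report no detectable neutral lipid droplets only if the exposed contents stay dark, a chemically different dye agrees, and differential interference contrast shows no comparable droplets.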